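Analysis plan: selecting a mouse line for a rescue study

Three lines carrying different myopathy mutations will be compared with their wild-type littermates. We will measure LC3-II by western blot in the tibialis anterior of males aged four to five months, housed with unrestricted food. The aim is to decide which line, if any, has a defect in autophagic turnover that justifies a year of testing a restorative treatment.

An LC3-II band reflects the balance between autophagosome formation and clearance, so ranking untreated bands would not rank turnover. Colchicine restricts clearance, and the resulting increase estimates flux. Fed mice usually show that increase, although results are mixed across laboratories. Without it, a defective line could resemble its controls and be wrongly dropped. Selection therefore depends first on a demonstrated wild-type response.

**Qualifying the assay.** Fed wild types will receive intraperitoneal vehicle or colchicine, 0.4 mg/kg, on each of two consecutive days. Blots will carry a loading control and an LC3-II-positive lysate.

- A clear increase over vehicle will commit us to a fed-only study.
- A blank positive lysate will require correcting and repeating the blot.
- A valid blot without an increase will prompt review of dosing, sensitivity and sample size. If these are adequate, basal flux will be declared unresolved, with no cause assigned, and fasted arms will be added.

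The dose will remain fixed because 0.6 mg/kg can cause deaths.

**Fasted arms, if required.** Fasting during treatment overcomes an absent fed response in this muscle, sex and age. Because it causes considerable weight loss, it will require specific ethical approval, free water, close monitoring and humane endpoints. Tolerance will be assessed separately for each myopathic line. Two days can reveal accumulation, and shorter periods will be piloted to minimize the fast.

**Estimation.** Every genotype and diet will have both injection groups. Flux will equal mean normalized LC3-II after colchicine minus the corresponding vehicle mean. Each line will be compared with its littermates within diet, using the genotype-by-treatment interaction and its confidence interval. Fasted estimates will be described as induced flux.

**Selection.** No line will be accepted or rejected on a comparison whose wild types failed to accumulate LC3-II. We will advance the line with the largest well-supported deficit against responding controls.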